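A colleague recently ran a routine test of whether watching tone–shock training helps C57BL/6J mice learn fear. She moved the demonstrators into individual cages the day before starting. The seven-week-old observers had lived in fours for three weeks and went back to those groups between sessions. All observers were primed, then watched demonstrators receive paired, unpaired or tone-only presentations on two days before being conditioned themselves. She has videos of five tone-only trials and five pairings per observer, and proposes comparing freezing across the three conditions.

Go ahead with the comparison as proposed. Individual caging is a concern when it is applied to C57BL/6J observers, because living alone from a day before observation can weaken their later fear acquisition. Here the mice caged alone were the demonstrators, and that was true in every condition. The observers had familiar company before and between sessions, so their scores can be read in the usual way.

1. Code the videos so that the scorer cannot tell which condition each mouse belongs to. Define freezing as the absence of movement apart from breathing.
2. Score the whole 30-second tone on trials 1–5. On trials 6–10, score the 28 seconds before the two-second shock.
3. Convert each score to a percentage by dividing seconds immobile by seconds scored and multiplying by 100.
4. Treat trials 1–6 as the measure of socially acquired fear. Trial 6 belongs here because its scoring window closes before the observer's first signaled shock.
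5. Treat trials 7–10 as the measure of direct acquisition.
6. Within each block, compare conditions with a model that accounts for repeated trials on each mouse and for shared cages. Report the differences with confidence intervals.
7. Use the paired versus tone-only contrast to estimate the overall benefit of watching. Use the paired versus unpaired contrast to ask how much depends on the tone predicting the shock, since witnessing distress can raise freezing by itself.
8. Plot the trial-by-trial curves. If all groups approach complete freezing, a ceiling may hide a difference, and a lower shock level should be piloted before another cohort.

If paired observers freeze more than both control groups on trials 7–10, she can conclude that watching the pairings increased fear during their own conditioning. She should describe the demonstrators' housing in her methods, but she needs no correction or repeat experiment for observer isolation.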